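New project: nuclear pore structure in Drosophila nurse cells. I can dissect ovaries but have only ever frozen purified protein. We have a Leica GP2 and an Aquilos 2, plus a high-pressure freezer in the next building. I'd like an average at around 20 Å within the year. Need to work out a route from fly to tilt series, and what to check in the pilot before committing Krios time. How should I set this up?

I'd high-pressure freeze egg chambers and use cryo-lift-out, since they are too thick to vitrify on the GP2. First confirm that your Aquilos has a cooled EasyLift needle, or find a collaborator with one. Reaching 20 Å is a stretch, and 30 Å is a more realistic first-year result.

- Feed females yeast paste for two days, dissect in Schneider's medium and select stages 4 to 7, which freeze better than large chambers.
- Freeze promptly in medium with 20% Ficoll, using the shallowest carrier that fits, usually 100 µm.
- Locate nuclei by cryo-fluorescence, ideally in a GFP-Nup107 line.
- Use serial lift-out and thin each section to 150 to 200 nm.
- Collect dose-symmetric tilts in 3° steps at 2 to 2.5 Å per pixel and about 130 e/Å² total.

In the pilot, screen around ten lamellae from two freezing runs for ice reflections, evenly spaced nuclear membranes and good tilt alignment. Count pores per tomogram to budget Krios time, as you will probably need 500 or more even with eightfold symmetry. Keep the abundant annulate lamellae pores separate, because their composition differs.

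Without lift-out, try waffle freezing the youngest chambers. Plunging isolated nuclei from young chambers is another fallback, though isolation can change pore diameter. Book lift-out training now, since it takes months to become reliable.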